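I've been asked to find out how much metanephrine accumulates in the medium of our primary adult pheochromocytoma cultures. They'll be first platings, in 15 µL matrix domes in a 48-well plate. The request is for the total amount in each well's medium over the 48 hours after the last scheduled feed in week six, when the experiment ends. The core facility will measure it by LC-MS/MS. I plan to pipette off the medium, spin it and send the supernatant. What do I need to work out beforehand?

My first thought is about where the cells will be. By week six, cultures like these can have organoids outside the dome and a dense cluster within it. That matters when someone counts organoids from a dome image or harvests only the gel, since the outside fraction is missed. But my readout is the total in the well's medium. Cells on the floor and cells in the dome release into that same liquid, and I'm not dividing by a dome-based count. Their position doesn't change how I sample, so the ordinary collection is right.

Here is what I'll do.

1. I'll ask the core what sample volume, tubes and storage conditions it wants, and give it some unused medium for preparing standards.
2. At the last feed, I'll add the same measured volume to each well and note the time. Cell-free domes will get the same medium and incubation to serve as blanks.
3. After 48 hours, I'll pipette each well's medium into its own labelled tube on ice and record the volume recovered. I'll collect in the order in which I fed, so that the intervals match.
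4. I'll spin the tubes cold to remove cells and debris, transfer the supernatants to fresh tubes, and freeze them at −80 °C until the run.
5. When the concentrations come back, I'll correct for any dilution, subtract the mean blank and multiply by the volume. The formula is amount = (sample concentration − blank concentration) × medium volume. With concentration in nmol/L and volume in mL, the answer comes out in pmol.
6. I'll list each well's value along with the mean and spread, and mark any reading below the assay's quantification limit as such.

That answers the question as asked. I'll book the run, collect the medium as planned, and report pmol of metanephrine per well for the 48-hour collection.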